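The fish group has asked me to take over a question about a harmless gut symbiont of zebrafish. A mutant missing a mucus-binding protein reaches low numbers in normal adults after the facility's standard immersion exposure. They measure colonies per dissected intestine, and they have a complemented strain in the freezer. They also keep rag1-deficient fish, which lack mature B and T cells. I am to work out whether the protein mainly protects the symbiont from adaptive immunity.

Most people would put the rag1 fish in the standard bath and, if the counts matched, call the protein an immune shield. I can't rely on that. A generous exposure in an undefended fish might let even a feeble colonizer fill the gut, hiding a defect that would be obvious with fewer cells. All I could say is that I detected no difference at that concentration.

I'll begin by exposing rag1 fish to each strain at the standard concentration and at two successive tenfold dilutions. This precaution rests on limited mouse work, and the idea of a burden ceiling is unproven, so I must establish the useful range in fish for myself.

From that pilot I'll pick a concentration that separates the strains while still giving dependable, easily counted colonization by the parent. Should none do so, I'll record the span tested. Confirmation needs about ten new fish per group, spread across tanks, and a complemented group. Concentrations showing no difference stay in the write-up.

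To size the immune contribution, I'll expose normal and rag1 adults to matching concentrations. Each gap is the parent's mean log10 burden minus the mutant's, and it is only a lower bound if I recover no mutant. I'll test strain by host at each concentration, allowing for tank effects. Giving the two hosts different baths could show persistence, but couldn't tell me how much immunity matters.

For timing, I'll dissect some normal fish within the first few days and assay antibodies in others weeks later. If only parent-exposed fish respond, the mutant may never have established itself.

A deficit in rag1 fish would reveal a job independent of adaptive immunity, while leaving a second, immune role possible. To argue for immune dependence, I need equivalence down near the weakest bath that establishes the parent, plus a deficit in normal fish that arrives with the adaptive response.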